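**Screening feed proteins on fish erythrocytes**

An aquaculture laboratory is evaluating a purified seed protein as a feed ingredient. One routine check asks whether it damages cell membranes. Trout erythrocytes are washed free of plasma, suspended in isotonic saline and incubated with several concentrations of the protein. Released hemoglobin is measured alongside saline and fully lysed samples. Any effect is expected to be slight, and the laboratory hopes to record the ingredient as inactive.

A claim of inactivity depends chiefly on the sample chosen to represent zero. Washing removes plasma proteins that stabilize erythrocytes, and the ingredient may restore some of that protection even while damaging membranes. A mildly lytic protein can consequently give the same reading as saline.

The appropriate reference contains an inert protein. For every test concentration, dissolve bovine serum albumin in the same saline at equal molarity, adding an equal-mass reference when molecular weights are very different. Incubate all samples together at a temperature suited to the cells, and take an initial reading to track background release. Then calculate:

Hemolysis (%) = 100 × (T − B) / (F − B)

Here T, B and F are the absorbances of the test, albumin and fully lysed supernatants. Present the saline value beside the result.

The size of the protective effect cannot be assumed for trout cells and should be measured by comparing saline with albumin. Where they agree, either baseline serves. A slight excess over albumin requires a dose response and a second inert reference, because proteins differ in how well they protect.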